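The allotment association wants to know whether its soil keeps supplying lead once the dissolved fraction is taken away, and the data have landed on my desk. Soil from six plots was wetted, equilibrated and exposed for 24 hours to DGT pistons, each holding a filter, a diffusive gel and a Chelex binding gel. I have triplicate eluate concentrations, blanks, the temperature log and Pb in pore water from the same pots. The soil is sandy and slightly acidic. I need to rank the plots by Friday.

The natural first move is to divide the DGT concentration by the pore water concentration and read that ratio, R, as resupply. That works provided the sampler does nothing to the soil except remove metal. Do I have any reason to doubt it?

I would with TK100, the resin used to collect Sr alongside Pb. It trades protons for cations, which can apparently free sorbed Pb and raise R severalfold, especially in poorly buffered soil like this sand. But these pistons held Chelex, which is the appropriate resin for Pb resupply. The acidic extractant in TK100 is absent, so I can go ahead with the ordinary calculation.

1. I will check the blanks and the agreement among triplicates.
2. I will get the bound mass from M = ce(Vlayer + Veluate)/fe. Here ce is the eluate concentration, the volumes are those of the binding gel and eluate, and fe is the Pb recovery for our Chelex elution. Using ng/mL and mL gives M in ng.
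3. I will calculate cDGT = MΔg/(DAt). The thickness Δg covers the diffusive gel and filter in cm, D is the Pb diffusion coefficient at the logged temperature in cm²/s, A is the window area in cm², and t is 86,400 seconds.
4. I will calculate R = cDGT/csolution, using each plot's own pore water value in ng/mL.
5. I will rank the plots by mean R and show the replicate spread, so that nobody makes much of small differences.

A ratio around 0.2 will mean that the solids replace Pb only to a limited extent, while one approaching 1 will mean that they sustain the dissolved concentration well. The measurements in hand answer the question, and I will report them as resupply estimates without further deployments.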